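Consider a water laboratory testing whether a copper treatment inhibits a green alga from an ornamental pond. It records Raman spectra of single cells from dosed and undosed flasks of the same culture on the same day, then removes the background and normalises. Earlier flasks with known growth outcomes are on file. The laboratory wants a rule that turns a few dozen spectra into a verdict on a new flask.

Write each spectrum as x = m + sv + ε, where m is the culture's baseline that day, v the response signature and ε noise. Suppose that, as in some antibiotic-treated bacteria, s equals +1 with probability p, −1 with probability q, and 0 otherwise.

Controls have s = 0, so subtracting their mean leaves d ≈ sv + ε.

The expected difference is (p − q)v, although the responding fraction is p + q. When p and q are similar, averaging yields almost nothing, however many cells are measured.

A linear score w·d moves oppositely for +v and −v, so one threshold cannot flag both. We need a boundary surrounding zero. A support vector machine with kernel exp(−γ‖d−d′‖²), trained on cells from undosed and inhibited flasks, can supply it.

If it classifies accurately, the fraction flagged approaches p + q. Hence we classify every cell and declare inhibition when more than half are flagged.

Both the two-sided response and the halfway threshold are assumptions for algae. Inspect histograms of principal component scores for two tails, and test voting and averaging against growth on held-out days.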